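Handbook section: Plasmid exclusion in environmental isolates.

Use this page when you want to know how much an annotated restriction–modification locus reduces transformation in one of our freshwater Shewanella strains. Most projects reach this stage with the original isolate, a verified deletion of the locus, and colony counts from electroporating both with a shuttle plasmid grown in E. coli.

1. Build an endonuclease-only mutant, because removing the methyltransferase too can unsilence a methylation-dependent nuclease, hiding the lost barrier behind a new one.
2. Calculate restriction as that mutant's transformants per microgram divided by the isolate's. Use plasmid with unprotected sites, since protected DNA escapes cutting.
3. Give the full deletion plasmid from itself, the isolate and E. coli. Strong preference for its own over the isolate's suggests a replacement barrier.
4. Restore its methyltransferase before preparing competent cells. Repression should improve transformation over empty-vector controls only with methylated plasmid.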